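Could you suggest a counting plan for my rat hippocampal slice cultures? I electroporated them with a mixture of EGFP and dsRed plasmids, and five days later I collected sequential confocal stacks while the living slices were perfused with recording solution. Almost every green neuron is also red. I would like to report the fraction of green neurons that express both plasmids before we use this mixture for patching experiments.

Go ahead with an ordinary overlap count. Near-complete overlap can mislead after immunostaining, because some rabbit anti-RFP antibodies also bind EGFP and make EGFP-only cells look double-positive. Your slices were imaged alive, so both signals come from the proteins themselves and that problem cannot arise.

Outline the green somata, apply your usual background thresholds, and divide the number positive in both channels by the total number of green neurons. Calculate this for each slice and summarize by animal. You can report the overlap as co-expression.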